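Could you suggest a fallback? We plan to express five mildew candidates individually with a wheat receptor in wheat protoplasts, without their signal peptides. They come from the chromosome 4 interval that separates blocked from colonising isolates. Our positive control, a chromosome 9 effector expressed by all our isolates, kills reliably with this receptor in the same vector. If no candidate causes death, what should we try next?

Most people would worry that the protoplasts cannot mount the response, but your positive control answers that.

I would look instead at the fact that each candidate meets a system at rest. Anything whose job is to restrain a response will seem inert until that response is running. Electrophysiologists meet this in smooth muscle, where a hormone that inhibits calcium-activated potassium channels seems ineffective, partly because the channels are barely open. Holding calcium high first reveals the inhibition.

Your receptor is likewise quiet until it meets its trigger. Since colonising isolates express that trigger and grow anyway, something may be protecting them. Your pairs would score such a gene as negative, and you might abandon the correct interval.

Mapping finds only what varies, so the locus may encode a suppressor while the recognised effector is conserved elsewhere. Test this in the first screen. Clone each candidate from both kinds of isolate, and run every allele with receptor plus the chromosome 9 effector, as well as with receptor alone. Hold the effector dose constant and balance DNA with a neutral construct. Include receptor-only, receptor-plus-effector and matching receptor-free wells. Look for a colonising allele that reduces death, even partly, while its counterpart does not and neither shifts the baseline.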